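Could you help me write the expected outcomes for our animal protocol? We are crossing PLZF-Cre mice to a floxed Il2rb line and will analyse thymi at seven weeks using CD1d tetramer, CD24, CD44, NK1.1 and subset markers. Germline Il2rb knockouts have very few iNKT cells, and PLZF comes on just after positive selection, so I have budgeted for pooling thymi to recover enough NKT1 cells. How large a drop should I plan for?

Start with a pilot that measures when CD122 protein actually disappears, and meanwhile plan for roughly control-level numbers, stages and subsets. With this cross, excision is rare at stage 0, accumulates through stage 3 and stays incomplete. Even deleted cells keep some receptor and mature, so PLZF onset is a poor guide.

At each stage, identify deleted cells with a reporter in the floxed allele, or genotype sorted cells. Calculate residual CD122 from fluorescence intensities as (deleted − background) / (stage-matched control − background). Predict depletion only if most cells lose the receptor before NKT1 maturation requires it.

Keep thymi separate so that you can compare deleted and undeleted cells within each mouse. A deleted fraction that rises with maturation suggests tolerated deletion, whereas a falling one suggests selection for escapees. Expect lower Bcl-2, which need not mean fewer cells.

Include germline knockouts at four to six weeks to limit autoimmunity, with matched controls, and confirm that conventional thymocyte development is intact. Report a normal conditional thymus as tolerance of partial receptor loss.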